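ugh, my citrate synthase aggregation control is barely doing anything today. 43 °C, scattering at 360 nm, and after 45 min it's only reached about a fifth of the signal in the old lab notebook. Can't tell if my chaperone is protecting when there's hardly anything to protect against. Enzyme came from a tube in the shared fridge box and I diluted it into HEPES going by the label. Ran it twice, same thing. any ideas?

My bet is that the tube holds an ammonium sulfate suspension, as citrate synthase often does. If it had settled, you pipetted very little enzyme, and carried-over sulfate can also stabilize it.

Check the label, gently resuspend, spin down an aliquot and dissolve the pellet in 50 mM Tris, 2 mM EDTA, pH 8. Desalt, spin again and measure A280. If it's already a solution, still desalt and measure, since glycerol protects too.

Then run enzyme alone at 150 and 300 nM monomer in prewarmed, stirred 40 mM HEPES-KOH, pH 7.5. Probe the cuvette itself, because a couple of degrees low slows aggregation considerably.

If it's still weak, try 45 °C or a fresh vial. Scattering units vary with instrument settings, so aim for a reproducible rise and plateau before adding chaperone.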